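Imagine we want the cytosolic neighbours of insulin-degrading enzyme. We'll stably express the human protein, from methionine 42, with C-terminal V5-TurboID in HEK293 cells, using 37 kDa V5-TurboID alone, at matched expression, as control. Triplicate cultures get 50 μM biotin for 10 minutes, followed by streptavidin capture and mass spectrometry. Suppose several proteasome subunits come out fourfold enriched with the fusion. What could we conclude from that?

I am measuring biotin deposited near a ligase, so I first ask whether both ligases sample the same space. Starting at methionine 42 removes IDE's mitochondrial targeting sequence, making mitochondrial mislocalisation unlikely. Free TurboID can enter the nucleus, however, while the roughly 150 kDa fusion should be largely excluded. That could enrich cytosolic proteins without any affinity for IDE. To get fourfold this way, about three quarters of the control would have to be nuclear and label no proteasomes there. Proteasomes are plentiful in both compartments, so I expect a much smaller bias.

Could the fusion instead meet proteasomes because it is being degraded? That is possible, but a stable, folded fusion would have only a small fraction undergoing degradation during ten minutes, and the control turns over too. I would favour this explanation only with substantial fusion breakdown or accompanying enrichment of chaperones and ubiquitin.

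I would conclude that proteasomes are likely cytosolic neighbours of tagged IDE, consistent with its known proteasome association. V5 staining and checking that unrelated cytosolic proteins sit well below fourfold would support that reading. The result does not establish direct binding or regulation, and several subunits may reflect one nearby complex.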